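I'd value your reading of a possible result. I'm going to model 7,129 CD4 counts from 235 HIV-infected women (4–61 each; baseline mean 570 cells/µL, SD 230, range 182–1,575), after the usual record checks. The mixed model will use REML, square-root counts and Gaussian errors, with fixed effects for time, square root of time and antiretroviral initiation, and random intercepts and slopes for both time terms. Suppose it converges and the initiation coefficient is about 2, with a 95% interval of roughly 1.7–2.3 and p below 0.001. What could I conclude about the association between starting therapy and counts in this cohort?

A mixed model like this gives each woman her own curved trajectory, then estimates how far counts shift from it once therapy has started. The random effects account for repeated measurements on the same person, and the square root reduces both the right skew of CD4 counts and their tendency to vary more when high.

I do wonder whether the errors will still be somewhat non-normal after transformation. They may well be, but what matters for your interval is the sampling distribution of the coefficient, which pools information across many women and visits. With 235 women and 7,129 observations, that should be close to normal even if the residuals retain some skew. It would take extreme tails or a handful of dominant observations to upset it, and checked CD4 counts on a square-root scale are unlikely to supply those. Your interval also implies a standard error of about 0.15, putting the estimate roughly 13 standard errors from zero. Even doubling that error would leave the conclusion intact, so residual skew would not change my reading.

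Next I would translate the size, since two square-root units mean different numbers of cells at different levels. A count of 570 has a square root of about 23.9, and adding 2 and squaring gives about 670. That is a gain of roughly 100 cells/µL, with the interval corresponding to about 85 to 115. For a woman otherwise expected to be at 350, the gain is roughly 80.

So you could conclude that starting antiretroviral therapy is clearly associated with higher CD4 counts in this cohort, after allowing for the modelled time trends and differences between women. I would report it as that association: about 2 square-root units, or around 100 cells/µL at the baseline mean.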